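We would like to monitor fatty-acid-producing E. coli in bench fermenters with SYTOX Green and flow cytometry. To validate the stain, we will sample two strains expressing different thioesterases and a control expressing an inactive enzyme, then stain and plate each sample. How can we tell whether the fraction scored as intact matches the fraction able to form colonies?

Start with how a plate count arises. Suppose a culture contains C colony-forming units per mL, and you spread v mL at dilution d, written as a fraction. You expect Cvd colonies eventually. If only a fraction f(t) is visible at time t, the count is

N(t) = C × v × d × f(t).

With E cytometer events per mL, apparent viability is

N(t)/(vdE) = (C/E) × f(t).

This equals the desired C/E only when f reaches one. Some fatty-acid-producing E. coli reportedly take about five days to get there under the conditions below, whereas the same host with another thioesterase takes two nights. An overnight reference would therefore be too low, perhaps by a different factor for each strain. Nor does f reveal C/E, because a slow strain may survive far better than a fast one or just as badly.

You cannot observe f directly, but N levels off as f approaches one. That gives the procedure.

1. Measure E and the stain-excluding fraction S in each sample.
2. Spread dilutions of the same samples on antibiotic-free LB agar, and include a blank plate to reveal contamination.
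3. Incubate for one night at 37°C, then mark and count the colonies.
4. Hold the plates at room temperature, protected from drying, for four more nights. Recount daily, and continue if any total is still increasing.
5. Calculate V = N(final)/(vdE) for each strain.
6. Compare S with V.

An early reading gives the ratio S/(Vf), which mixes the stain's disagreement with colonies not yet visible. Waiting removes f, but a real gap remains in these producers. Cells intact by SYTOX Green outnumber five-day colony formers, sometimes around twentyfold, although the measures agree when the enzymes are inactive.

Agreement in the control therefore cannot validate the stain. Judge it against each producer's final count, and monitor viability by plating wherever the two diverge.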